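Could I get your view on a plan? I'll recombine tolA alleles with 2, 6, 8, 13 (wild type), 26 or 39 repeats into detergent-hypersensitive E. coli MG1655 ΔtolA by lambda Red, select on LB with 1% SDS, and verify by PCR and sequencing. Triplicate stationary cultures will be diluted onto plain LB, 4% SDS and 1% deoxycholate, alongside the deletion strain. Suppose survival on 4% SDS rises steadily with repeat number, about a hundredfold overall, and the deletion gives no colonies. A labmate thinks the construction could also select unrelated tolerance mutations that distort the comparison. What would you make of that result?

Colony counts on SDS reflect how well the envelope excludes detergent, whether that comes from TolA or from another mutation. The labmate's mechanism is therefore possible, since the construction plate would recover any sufficiently tolerant cell.

Its likely size is small, however. Restoring functional TolA should itself permit growth on 1% SDS, leaving little advantage for a second mutation. Spontaneous suppressors of the deletion could form colonies, but would fail PCR and sequencing. A verified clone would need both recombination and a tolerance mutation, which, at a rough frequency of one in a million or less, would seldom coincide. The exception would be an allele too weak to pass selection alone, most plausibly the two-repeat version. That would show up as unusually scarce or slow recombinants, and rescuing the weakest allele would tend to shrink the reported difference.

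If repeat number had no effect, the six strains should survive similarly, with any chance mutation producing an isolated outlier. Unrelated mutations would have to fall in order of strength across six separate constructions to mimic a steady rise. Plain LB counts account for differences in viability, while the deletion's failure to form colonies shows that TolA-independent escape is rare under the assay conditions.

The result is best read as a real increase in SDS tolerance with repeat number, about a hundredfold across this range, which is plausible for a protein that spans the periplasm and maintains the outer membrane. The construction can stand as planned, with the deoxycholate plates showing whether the trend extends to a bile salt.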